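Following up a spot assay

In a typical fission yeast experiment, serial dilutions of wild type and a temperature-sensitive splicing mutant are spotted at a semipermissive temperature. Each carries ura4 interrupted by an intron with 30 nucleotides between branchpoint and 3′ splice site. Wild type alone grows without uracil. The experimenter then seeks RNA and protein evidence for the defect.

Choose the reporter separately for each assay. Growth needs so little Ura4 that the construct giving the sharpest plate contrast may yield almost no visible spliced product, even in wild type. Unless its wild-type bands are already clear, test spacings such as 12, 16, 21 and 30 nucleotides in both strains by growth, RT–PCR and immunoblot. Retain a weak construct for spotting. For gels and blots, take an intermediate one with ample wild-type product and clearly less in the mutant, although both strains may grow with it. Show the series together.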